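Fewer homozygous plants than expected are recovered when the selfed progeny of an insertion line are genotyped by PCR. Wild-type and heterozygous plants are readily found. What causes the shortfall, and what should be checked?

The likeliest biological cause is that the insertion disrupts a gene needed for seed development, seedling survival or gamete function. First make sure the shortfall is real by testing about 100 unselected progeny against 1:2:1, since small families often mislead. The ratio of heterozygotes to wild types then guides the search.

1. Homozygotes may die as embryos, giving about 2:1. Open nearly mature fruits on a heterozygote and look for roughly a quarter pale or shrivelled seeds. If so, maintain the line as heterozygotes, and use a weaker allele or conditional knockdown to study later stages.

2. Homozygotes may germinate late or grow poorly and be lost at transplanting. This also gives 2:1, but with normal seed set. Sow a counted batch on half-strength MS with 1% sucrose and genotype everything, especially the smallest seedlings.

3. The insertion may pass poorly through pollen or ovules, pushing the ratio towards 1:1. Cross heterozygotes with wild type in both directions and genotype about 100 progeny from each. Significantly fewer than half carriers identifies the affected side. If transmission is only reduced, a larger screen may yield homozygotes.

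4. Homozygotes may be miscalled as heterozygotes, giving up to 3:1 with normal seed set and germination. The false wild-type band can come from contamination, primers that don't span the insertion, or a related locus, particularly in polyploids. Check water controls and primer specificity, and run the two reactions separately. If the locus has close copies, sequence the wild-type band from a dozen apparent heterozygotes, since primers that look specific on wild-type DNA can amplify a related copy once both target alleles are interrupted. Redesign them if any band is off target. Test about 20 offspring from each of ten apparent heterozygotes by insertion PCR, as an all-carrier family reveals a hidden homozygote.

5. A linked mutation or chromosomal rearrangement may be responsible. Translocations are fairly common in T-DNA lines and often cause partial pollen and ovule abortion in heterozygotes. An insert junction that won't amplify is a hint, though not proof. Backcross and retest, or switch to another allele.

Start with the counts, fruits and a database check of the primers, which take an afternoon. Before attributing lethality to the gene, confirm it with an independent allele or by complementation.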